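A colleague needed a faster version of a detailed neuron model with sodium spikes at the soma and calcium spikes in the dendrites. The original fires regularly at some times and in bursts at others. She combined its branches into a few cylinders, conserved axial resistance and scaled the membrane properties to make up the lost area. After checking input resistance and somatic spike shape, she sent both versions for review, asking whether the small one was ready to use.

Put one long, thin compartment between the soma and the combined cylinders, give it the dendrites' channels and passive properties, and fit its length against every firing pattern of the original. Combining branches has shortened the path between the two spike generators, and neither of her checks would reveal a missing pattern. Purkinje models tend to lose tonic firing this way, while neocortical pyramidal models can lose bursting. Scaling or adding membrane leaves the path just as short.

For each candidate length, she should divide the original dendritic area by the new area, including the added compartment. That factor multiplies the unscaled dendritic capacitance, calcium shell depth, and densities of channels, pumps and exchangers. The search must use her own axial resistivity, because suitable lengths change with it. If bursts are missing, she should move in both directions, since excessive length can also abolish them.

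Approval should wait until somatic and dendritic traces agree in each mode and under a shared perturbation. The remedy has little validation beyond Purkinje modeling, so that agreement is her real evidence.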